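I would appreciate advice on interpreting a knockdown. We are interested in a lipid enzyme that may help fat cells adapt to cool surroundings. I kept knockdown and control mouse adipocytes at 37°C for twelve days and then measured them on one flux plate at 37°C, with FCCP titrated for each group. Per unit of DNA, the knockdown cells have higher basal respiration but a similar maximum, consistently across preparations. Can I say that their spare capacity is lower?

Yes, provided the difference holds after the usual correction and statistics. Similar maxima can mislead when adipocytes have adapted for days to a cooler temperature, such as 31°C, and are then assayed at 37°C. That warming can hide a higher maximum. Both of your groups lived at 37°C and were measured there, so neither was warmed. The enzyme's possible role in cool adaptation does not change this, and your question needs no run at 31°C.

Go ahead with the standard analysis. Remove each well's rotenone/antimycin-resistant rate from its starting rate and its highest FCCP rate, keeping your DNA normalization. Subtract basal from maximal respiration to get spare capacity. Average the wells within each preparation, and compare the groups using independent preparations as your replicates. Include confidence intervals so that readers can judge how closely the maxima agree.

If the pattern remains, write that the knockdown raised basal respiration and reduced spare capacity at 37°C, with no detectable change in maximal respiration.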